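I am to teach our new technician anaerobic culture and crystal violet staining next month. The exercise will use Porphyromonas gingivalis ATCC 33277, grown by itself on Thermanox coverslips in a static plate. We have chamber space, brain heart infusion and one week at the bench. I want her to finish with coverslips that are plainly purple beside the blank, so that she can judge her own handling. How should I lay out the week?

The lesson depends on having something to stain, so the seeding density needs thought. I am tempted to give a beginner extra cells as insurance. But with this strain alone on Thermanox, a heavier inoculum can reduce or even prevent biofilm, and she might blame a bare coverslip on her technique. A final A600 of 0.01 stains clearly after three days, although it isn't known to be the best density.

I will have a 48-hour culture ready on Monday. She will wash it once in PBS and dilute it to 0.01 in pre-reduced brain heart infusion with hemin and menadione. The plate will stay anaerobic for 72 hours, and she will replace about three-quarters of the medium on Tuesday and Wednesday. I should tell her that these feeds call for no extra cells at the start. On Thursday she will rinse once, gently, in PBS and stain alongside a medium-only coverslip.

Her worksheet will say 0.01, with a line explaining that a pale coverslip does not necessarily mean too few cells went in.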